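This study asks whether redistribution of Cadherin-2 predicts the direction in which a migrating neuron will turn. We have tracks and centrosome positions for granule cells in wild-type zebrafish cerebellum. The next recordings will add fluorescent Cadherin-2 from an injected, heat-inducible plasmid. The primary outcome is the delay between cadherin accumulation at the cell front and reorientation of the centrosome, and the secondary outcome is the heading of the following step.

Both outcomes require labeled cells that move normally, so the construct is fixed in advance.

**Construct.** We will delete EC2–EC4 and replace the cytoplasmic tail with mCherry. The signal peptide, prodomain, EC1, EC5, transmembrane segment and adjacent charged residues will remain. This protein still associates with full-length cadherin, and granule cells tolerate it at high levels.

Overexpressed intact Cadherin-2 is excluded because it can arrest these neurons. A non-adhesive version with its tail is excluded because it resembles a dominant negative, which probably sequesters catenins. Arrested cells can remain polarized, so we could mistake an artifact for a long delay before turning.

**Acceptance checks.** The brightest cells must match unlabeled neighbors in rhombic lip departure, chain formation, speed and heading. An ectodomain-deleted, tail-bearing construct will serve as the positive control for disruption. The reporter must also colocalize and co-immunoprecipitate with differently tagged full-length Cadherin-2. Any switch to a constitutive promoter will require new tolerance checks.

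**Measurements.** A membrane counterstain will identify surface signal separately from Golgi and vesicles. For the front, middle and rear thirds, we will calculate share = fluorescence in that third / whole-cell fluorescence. Resting and elongating phases will be summarized separately. We will time the rise in front share relative to centrosome reorientation and relate it to the next heading, grouping cells by embryo. To test for transport along the membrane, we will convert a small patch of a photoconvertible version and follow it for one step, roughly 45–60 minutes.

**Limits.** The design has little validation, and the risk of retaining the tail is inferred from the dominant negative. Agreement with tagged cadherin does not establish the native distribution, so quantitative claims about that will require endogenous tagging. We will not use this reporter for rescue, tail-dependent regulation or Cadherin-2-null cells.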